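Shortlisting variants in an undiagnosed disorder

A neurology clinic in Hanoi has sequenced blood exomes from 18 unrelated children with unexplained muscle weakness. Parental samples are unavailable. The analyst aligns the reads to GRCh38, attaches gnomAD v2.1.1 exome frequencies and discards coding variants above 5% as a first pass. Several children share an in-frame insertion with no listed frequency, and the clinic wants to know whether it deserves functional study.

A blank frequency does not establish rarity. Even an allele carried by most of a population can be missing from a release, plausibly through liftover losses or differences in coverage, indel calling or quality control. A large database gives precise estimates only for the alleles it contains.

Before starting experiments, normalize the calls and annotate them with current gnomAD exomes and genomes, ExAC, 1000 Genomes and a Vietnamese panel. Use ancestry-matched frequencies, and store missing values separately from zeros. Set aside variants above 5% in any source, checking quality flags and allele numbers so that an artifact does not eliminate a real candidate. If the insertion survives, look for it in another local resource and in unaffected local exomes processed identically.

In tumor-only filtering, a release upgrade can change the number of variants removed by tens of percent. That evidence is narrow and may not transfer to this clinic. To measure the effect, filter identical calls with both releases and calculate 100 × (new removed − old removed) / old removed.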